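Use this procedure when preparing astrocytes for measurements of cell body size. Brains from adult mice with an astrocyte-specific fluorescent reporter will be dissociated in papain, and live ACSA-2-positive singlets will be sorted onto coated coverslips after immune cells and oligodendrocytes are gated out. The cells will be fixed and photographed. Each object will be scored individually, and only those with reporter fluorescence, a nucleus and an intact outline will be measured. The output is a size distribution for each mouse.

The ordinary, inclusive ACSA-2 gate suits this job.

1. Confirm that the readout is still imaging of individual cells. In bulk RNA work on adult brain prepared this way, including ACSA-2-intermediate events raises neuronal and endothelial markers, so those sorts take only the high population and check both marker sets. Here, no pooled RNA is measured.
2. Apply the normal viability, singlet, CD45, CD11b and O1 gates. These keep many unwanted objects off the coverslip and make scoring easier.
3. Sort all ACSA-2-positive events, using the same boundary for each mouse. The sort only has to enrich for astrocytes, since the microscope establishes identity.
4. Measure only objects that meet the reporter, nucleus and outline criteria. What the intermediate events are is unknown, but any debris or other cell types among them will fail these criteria and contribute no measurement.
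5. Keep imaging and scoring settings constant, so that sizes can be compared between animals.

A narrower gate and an RNA marker panel are unnecessary here. Proceed with the broad collection.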